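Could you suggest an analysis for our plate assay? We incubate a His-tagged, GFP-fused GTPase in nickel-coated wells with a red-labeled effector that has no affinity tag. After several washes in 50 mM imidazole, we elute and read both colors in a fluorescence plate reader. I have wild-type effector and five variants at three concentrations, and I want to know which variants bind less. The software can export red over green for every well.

Export the two channels separately. Your washes can remove GTPase from the nickel, and bound effector may reduce that loss. A good binder would then raise both colors, so red over green would make poor binders look closer to wild type. This need not happen with every pair, so build the check into your plate.

1. Hold GTPase input, washing and volumes constant. Add GTPase-only wells, plus effector-only wells for every variant and concentration.
2. Convert fluorescence to pmol with standards of each labeled protein.
3. Subtract the matching effector-only value from each effector measurement. Divide each variant's net amount by wild type's at the same concentration, and report that number.
4. Graph GTPase recovery beside it across independent plates. Normalize to green only if it matches the GTPase-only wells within random scatter. If it tracks effector dose or identity, rely on replication to control noise.
5. Compare the normalized and unnormalized answers to see what division changes.

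Treat the results as semiquantitative, and confirm weak binders by capturing biotinylated effector instead.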